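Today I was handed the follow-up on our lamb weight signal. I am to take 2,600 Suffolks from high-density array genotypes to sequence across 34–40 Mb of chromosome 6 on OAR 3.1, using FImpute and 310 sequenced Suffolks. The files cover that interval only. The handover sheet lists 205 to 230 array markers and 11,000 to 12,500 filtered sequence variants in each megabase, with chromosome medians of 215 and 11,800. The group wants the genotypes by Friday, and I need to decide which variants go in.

What would make me hold back variants that have passed quality control? I would worry about a stretch crowded with sequence variants and short of array markers, as may happen around duplications or assembly errors. The array cannot separate the haplotypes there, so FImpute may abandon the run or finish with bad local calls. The way to find such a stretch is to compare both counts, megabase by megabase, with the chromosome medians.

The sheet already gives me that comparison. All six megabases sit close to the median on both counts, so none is short of markers or overloaded with variants. The troublesome block at 70–74 Mb on chromosome 10 is nowhere in my files. Cutting anything would only cost us candidates for the weight signal.

I will therefore submit every filtered variant. I will confirm that positions and allele coding agree between the two datasets, run the interval in one piece, and do my normal accuracy check by masking sequenced Suffolks withheld from the reference. Then I can hand over the genotypes.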